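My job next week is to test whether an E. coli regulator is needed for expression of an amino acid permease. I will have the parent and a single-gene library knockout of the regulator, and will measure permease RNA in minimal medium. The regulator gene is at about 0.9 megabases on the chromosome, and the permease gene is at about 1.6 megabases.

Could the deletion itself damage my target? That is a concern for neighbors, where removing a regulator can also remove the target's promoter and first codons. My genes are roughly 700 kilobases apart, so a single-gene deletion cannot touch the permease or its control region. There is nothing to rebuild on that account.

I still want an unrelated knockout with the same cassette to cover marker effects. I will compare the existing strains at matched growth stages and take a reduction specific to the regulator knockout as evidence that permease expression depends on it.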